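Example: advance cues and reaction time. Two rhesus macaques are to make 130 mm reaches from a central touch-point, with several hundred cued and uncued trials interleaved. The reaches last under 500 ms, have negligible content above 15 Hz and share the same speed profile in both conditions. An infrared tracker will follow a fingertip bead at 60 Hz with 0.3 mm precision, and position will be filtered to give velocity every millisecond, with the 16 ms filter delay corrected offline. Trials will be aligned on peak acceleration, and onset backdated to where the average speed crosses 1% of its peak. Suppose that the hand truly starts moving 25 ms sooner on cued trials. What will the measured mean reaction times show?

From the monkey's side, each trial consists of holding the central point, waiting with or without advance information, seeing the go signal and reaching. The cue changes how ready the animal is, but once the hand leaves, it follows the same speed profile. Fatigue and motivation drift over the session, and interleaving spreads those changes across both conditions. The bead is tracked during the reach itself, so the state of interest has no time to fade before measurement.

One concern is that the hand starts moving between frames about 17 ms apart, an interval close to the effect being sought. However, 60 Hz sampling captures content up to 30 Hz, and these reaches have almost none above 15 Hz, so the trajectory between frames can be recovered. The 0.3 mm noise is small against a 130 mm reach. The monkey is also not synchronized to the camera, so frame timing adds scatter without favouring either condition. Even simply rounding to the nearest frame would add only about 5 ms of standard deviation per trial, which shrinks to well under 1 ms over hundreds of trials.

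A second concern is that smoothing spreads the initial rise in speed, while a 1% threshold is crossed slightly after true onset. Together these could shift the reported onset by several milliseconds or somewhat more. To distort the comparison, though, that shift would have to differ between conditions. Identical profiles passed through the same filter have the same interval from threshold to peak acceleration, so the offset cancels, as does any error in the delay correction.

The measured mean reaction time should therefore be about 25 ms shorter on cued trials, within the sampling error set mainly by the monkeys' own variability. Both absolute means may carry a small common offset, which leaves the cue advantage intact.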